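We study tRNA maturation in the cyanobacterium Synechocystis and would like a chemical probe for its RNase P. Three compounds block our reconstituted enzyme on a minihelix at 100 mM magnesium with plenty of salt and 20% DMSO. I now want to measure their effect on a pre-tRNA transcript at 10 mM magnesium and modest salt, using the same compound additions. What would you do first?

First find out how much DMSO the transcript reaction can bear. I expect 20% to inhibit it badly. Bacterial RNase P tolerance can shrink from 30% to roughly 2% when a high-salt minihelix assay gives way to a lower-salt, pre-tRNA-like one.

Your species may differ, so compare initial rates at 0, 0.5, 1, 2, 5, 10 and 20% in the new buffer. Stay where activity matches the zero-solvent reaction. If your doses won't fit, prepare fresh PEG 200 stocks, confirming solubility and testing PEG's own effect up to 10% final.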